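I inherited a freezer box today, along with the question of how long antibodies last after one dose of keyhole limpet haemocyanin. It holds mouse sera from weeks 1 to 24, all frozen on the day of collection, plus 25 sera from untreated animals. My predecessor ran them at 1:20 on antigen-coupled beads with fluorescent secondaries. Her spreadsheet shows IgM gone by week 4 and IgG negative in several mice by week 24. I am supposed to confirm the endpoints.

Simply repeating her run would repeat any bias in it. These sera should still contain active complement, which probably settles on bead-bound antibody and keeps the secondary off. A two- to tenfold loss would leave the peak positive and erase the tail, and the tail is my whole question. I could dilute to 1:160 and perhaps recover abundant IgG, but I would be diluting away the little IgM that remains.

The important job is therefore to inactivate complement while keeping the serum concentrated. Experience elsewhere is mixed, and I cannot assume a benefit for this antigen, so I will check it first.

1. I will divide early, peak, late and untreated sera in two. One half gets 56°C for 30 minutes before dilution. Longer or repeated heating could damage IgM.
2. Both halves go on one plate in twofold steps from 1:20 to 1:160, with IgM and IgG read separately.
3. I will calculate heated divided by unheated median fluorescence. A ratio well above that of the negatives is a warning, as is an unheated signal that climbs on dilution.
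4. Every isotype, treatment and dilution gets its own cutoff, the mean plus three standard deviations of the 25 negatives. Heating can lift cutoffs by up to about half, so her old ones could give me false positives.
5. I will choose whichever condition best distinguishes weak positives from negatives, probably heated at 1:20, and use it for all 24 weeks. If heating does not help or harms the antibodies, I will drop it.

Heated signals should decline steadily with dilution, and antigen-free beads should stay near background. To probe the cause, I can add about 4 units of guinea pig complement per 240 µL of diluted, heated sample and look for renewed suppression. Reheating should bring IgG back, though perhaps not IgM.

Whatever stays below cutoff goes into my report as "not detected under these conditions."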